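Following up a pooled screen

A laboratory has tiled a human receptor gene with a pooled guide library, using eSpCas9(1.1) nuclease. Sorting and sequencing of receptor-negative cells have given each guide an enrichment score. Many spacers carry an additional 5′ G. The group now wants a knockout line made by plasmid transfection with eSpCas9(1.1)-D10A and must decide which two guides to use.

Combining the most enriched guides can miss the best pair. Enrichment reflects nuclease activity, and a weak guide, even an extended or truncated one, may excel with a partner and the matching nickase. Neither score nor length alone justifies exclusion.

Instead, test all opposite-strand, PAM-out pairs within about 100 bp in the chosen exon directly with the nickase, in triplicate. Rank them by (knockout fraction − background) / transfected fraction, and reject only guides whose pairs all clearly trail. Rescue is documented at few targets and is not assured, so repeat and sequence the leaders.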